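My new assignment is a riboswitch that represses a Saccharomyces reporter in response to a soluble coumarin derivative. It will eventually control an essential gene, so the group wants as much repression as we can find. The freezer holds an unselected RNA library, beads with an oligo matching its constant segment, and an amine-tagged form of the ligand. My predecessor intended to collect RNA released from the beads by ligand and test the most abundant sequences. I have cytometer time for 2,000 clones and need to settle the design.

What does an RNA have to do to survive that scheme? Before it can be released, it has to stick to the oligo. If its constant docking segment is paired up inside its own structure, I lose it in the wash, even if it would be the best repressor in the tube. Capture-SELEX should give me a good typical clone, but I was asked for the best one. I need column SELEX too.

First I'll confirm that coupling through the amine leaves the binding groups free. If it doesn't, capture alone is the sensible choice. Otherwise I'll split the library into two separate arms.

The capture arm gets about seven rounds, eluted for five minutes at around 100 µM ligand. Two clear rises in elution are my cue to stop, before one sequence swamps it.

The column arm gets about ten rounds of blank-resin preclearing, binding to ligand resin, washing with twelve column volumes and eluting at around 500 µM. I'll extend the washes after enrichment and counter-select if background sticking climbs. Every round gets archived, since eluting with less ligand can cost me good switches.

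Curves permitting, capture rounds five and seven and column rounds six, eight and ten go into the reporter's 5′ UTR. After presorting for ligand-free expression, I'll assay about 100 clones from each. The score is reporter over constitutive fluorophore without ligand, divided by the same ratio with ligand.

The next decision matters most. When capture keeps returning familiar hits, the other 1,500 clones come from late column pools. By the 3/f rule, that gives me 95% odds of seeing a switch present at one in 500. Neither a flat median nor a low read count is grounds for dropping anything.

Outliers get fresh transformations, dose curves and specificity tests, and winners get a series of closing stems of varied length and stability. There is too little evidence to promise that the column will win. Annealing its hits to the oligo will show whether capture would have missed them.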